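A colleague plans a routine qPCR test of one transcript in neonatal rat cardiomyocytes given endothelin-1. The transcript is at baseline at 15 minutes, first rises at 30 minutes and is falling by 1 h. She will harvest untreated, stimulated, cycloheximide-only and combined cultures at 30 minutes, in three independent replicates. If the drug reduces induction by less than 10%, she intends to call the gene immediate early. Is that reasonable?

Yes, her plan supports that call. A single harvest misleads when it comes well after induction begins, because in cardiomyocytes cycloheximide partly inhibits some transcripts at 1 h and leaves no clear difference by 2 h. Her 30 minute harvest, however, falls at this transcript's first rise. There is no earlier stretch of induction in which inhibition could have appeared and then faded, whatever drives the recovery in other transcripts. She should run the experiment as designed and, with inhibition under 10%, report the gene as immediate early.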